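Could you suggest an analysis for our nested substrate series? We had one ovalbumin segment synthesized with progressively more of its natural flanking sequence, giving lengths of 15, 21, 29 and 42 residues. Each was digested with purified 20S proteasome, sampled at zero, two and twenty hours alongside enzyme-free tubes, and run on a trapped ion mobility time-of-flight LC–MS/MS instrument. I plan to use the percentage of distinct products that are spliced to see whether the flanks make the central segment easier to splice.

Expect that percentage to drop as you add flanks, even if the center behaves identically. Every construct has just two ends. Products carrying an end are spliced about half the time, whereas only around one internal product in eight is spliced. Longer constructs allow more pairings on paper, but mostly gain ordinary internal fragments. Ion mobility does not change this.

1. Work from the two-hour samples to limit re-entry of products into the proteasome, and remove anything present without enzyme.

2. Search each zero-hour sample for synthesis errors. A chain missing a residue can be cut into a peptide identical to a splice product, which no separation can distinguish and the enzyme-free tube will lack. Exclude candidates sharing a junction with such a precursor.

3. Map products against their own construct. They are terminal if they include its first or last residue, in either splice partner, and otherwise internal. Flag uncertain cases. The same peptide can be terminal in your 15-mer and internal in your 29-mer.

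4. Calculate T, the spliced fraction of terminal products, I, the spliced fraction of internal products, and w, the fraction of all unique products that are terminal. Your overall percentage is 100 × [wT + (1 − w)I].

5. Plot all three against length. Falling w with steady T and I means that the changing mixture explains the trend. If T or I drifts, keep separate values for each length.

6. Address the flank question using central products that would count as internal in both constructs being compared. The 15-mer may supply very few, so rely on the longer constructs.

7. Reproduce any decisive junction with an independent synthesis.

The mechanism behind the end effect is inferred, and your pipeline may give different levels. Before generalizing, add series built around other segments and estimate uncertainty by resampling whole series.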